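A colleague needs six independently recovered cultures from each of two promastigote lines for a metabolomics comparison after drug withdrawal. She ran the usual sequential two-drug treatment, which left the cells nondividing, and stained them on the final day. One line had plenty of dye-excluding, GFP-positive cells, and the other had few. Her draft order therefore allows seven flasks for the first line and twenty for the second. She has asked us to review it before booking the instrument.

Base the order on a regrowth pilot for each line under this exact schedule. Intact, fluorescent cells may never divide again, and a few competent cells can restore a culture, so her allocation could be backwards.

Wash independently treated cultures and estimate p as the fraction multiplying by her harvest deadline. Then choose n so that P[Binomial(n, p) ≥ 6] is at least 0.95. That requires eight flasks if p is 0.9, but forty if p is 0.25. Small pilots are imprecise, so repeat the calculation at the lower end of p's binomial interval.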